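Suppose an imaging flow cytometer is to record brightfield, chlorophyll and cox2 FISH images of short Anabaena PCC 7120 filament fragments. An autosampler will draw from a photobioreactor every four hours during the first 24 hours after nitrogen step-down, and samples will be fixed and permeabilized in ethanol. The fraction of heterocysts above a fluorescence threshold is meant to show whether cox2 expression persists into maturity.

The run ends just when these heterocysts go blank. They label until about 20 hours, give nothing at 24, and label again at 48, including cells of fully mature appearance.

To derive a better design, write the measured intensity approximately as I = B + kAM, where B is background, k is brightness per bound target, A is the fraction of target that probes reach, and M is transcript abundance.

A no-probe sample supplies B. Yet I = B can mean that either M or A is near zero, and the developing envelope presumably lowers A. No threshold separates those cases.

We therefore need a target present in every cell, namely ribosomal RNA. When its probe labels vegetative cells but misses heterocysts, their M is undetermined. Any apparent fall in M requires RT-qPCR confirmation.

Since both early and late cells label, I cannot specify stage either. Gates must use reduced chlorophyll and, for maturity, a thick envelope.

Extend the autosampler run to 48 hours, permeabilize identically, and include both controls at 16, 24 and 48 hours.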